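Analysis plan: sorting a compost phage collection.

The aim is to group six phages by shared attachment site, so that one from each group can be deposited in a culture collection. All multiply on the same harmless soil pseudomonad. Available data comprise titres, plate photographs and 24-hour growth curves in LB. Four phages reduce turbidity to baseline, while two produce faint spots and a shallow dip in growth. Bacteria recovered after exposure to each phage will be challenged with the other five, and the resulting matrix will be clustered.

Clustering will wait until every phage has a condition in which it clears the parent. For the two weak killers, scarce receptor in LB could let sensitive cells dominate the survivors and also make them look resistant on challenge. The matrix could then group phages merely by poor killing.

Those two will be screened in acetate minimal medium (MOPS, 20 mM acetate, calcium and iron), with LB as the reference. Cultures will start at 10⁵ CFU/mL, at a multiplicity of infection of 1. The score will be the infected curve's area over 24 hours divided by the uninfected area. Acceptance requires a low score and visible clearing. Because medium effects are inconsistent across laboratories, no benefit will be assumed without this check.

Each phage's accepted medium will be retained for preculture, selection, purification and every challenge with that phage. The four strong killers will stay in LB. Only isolates with confirmed resistance, lost adsorption and successful complementation will define groups. Wherever the parent control fails to clear, the entry will be recorded as missing.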